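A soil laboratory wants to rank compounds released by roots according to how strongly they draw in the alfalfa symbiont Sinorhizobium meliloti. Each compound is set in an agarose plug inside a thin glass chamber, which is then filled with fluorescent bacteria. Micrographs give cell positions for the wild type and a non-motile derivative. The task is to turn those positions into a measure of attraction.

Cells added around a set gel need not start out everywhere. The incoming suspension probably leaves a stagnant, cell-free layer against the plug, which bacteria must then enter by their own movement.

Crossing a width w takes about t = w²/(2D). For non-swimmers, the diffusion coefficient D is roughly 0.2 µm²/s, so an illustrative 50 µm takes nearly two hours. For swimmers, D is effectively a few hundred µm²/s, and crossing takes seconds. At imaging time, non-swimmers should therefore show a gap followed by a plateau, while indifferent swimmers are almost uniform.

Density near the plug thus reflects both access and attraction. A ratio isolates attraction only if the reference has equal access. With non-swimmers as the denominator, it grows without limit as their count approaches zero. The procedure follows from this.

1. Prepare swimming references: wild type with buffer-only plugs, and a motile mutant lacking the relevant receptor with test plugs. The mutant also controls for metabolism of the compound.
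2. Image opposite sides of about four plugs per condition at one matched time, 15 to 30 minutes after filling.
3. Measure distance x from the gel boundary itself, since the cells may begin farther out.
4. Find the density n(x) in bands parallel to the edge, at most 10 µm wide, and calculate p(x) = n(x)/n(plateau).
5. Calculate enrichment as E(x) = p_test(x)/p_swimming_control(x), and compare compounds over the same distances.
6. Estimate the gap width as the distance where the non-swimmer p(x) reaches 0.5. Omit nearly empty bands from fluorescence ratios, because they report background.

The gap was reported for E. coli in one chamber design, and its mechanism is untested. Check it here with a buffer-only plug: it should appear immediately, exclude cell-sized beads, and admit swimmers. Excluded swimmers suggest a gel skirt or misplaced boundary, and a widening gap suggests flow.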